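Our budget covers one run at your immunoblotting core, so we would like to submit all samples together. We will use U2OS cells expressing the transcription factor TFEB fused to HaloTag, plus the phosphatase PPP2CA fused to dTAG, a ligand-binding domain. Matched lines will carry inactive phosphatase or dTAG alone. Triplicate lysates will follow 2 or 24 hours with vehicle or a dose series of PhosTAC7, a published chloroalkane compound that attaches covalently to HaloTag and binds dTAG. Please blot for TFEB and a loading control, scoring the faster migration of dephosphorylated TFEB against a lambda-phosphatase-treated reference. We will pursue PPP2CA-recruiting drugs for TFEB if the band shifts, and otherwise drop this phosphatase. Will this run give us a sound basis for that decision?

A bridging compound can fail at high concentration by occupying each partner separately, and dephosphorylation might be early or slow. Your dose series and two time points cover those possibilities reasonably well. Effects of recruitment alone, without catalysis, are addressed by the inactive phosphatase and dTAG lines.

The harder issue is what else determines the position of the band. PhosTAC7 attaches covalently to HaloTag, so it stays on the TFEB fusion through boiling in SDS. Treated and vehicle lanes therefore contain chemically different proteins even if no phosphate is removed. That difference is only about a kilodalton, and comparing lines at equal doses accounts for it. But the band's position also depends on whether this particular tether lets PPP2CA reach the phosphates. Every treated sample uses the same tags and linker, and the lambda reference shows only that the gel can resolve a shift. An unsuitable tether and an unsuitable enzyme would therefore look alike.

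Argument takes me no further, and the rest comes from a small body of experimental results with these reagents. Chloroalkane bridges tend to deplete Halo-tagged TFEB without detectably dephosphorylating it. The same phosphatase acts quickly when TFEB carries bromoTAG and is recruited by the non-covalent compound BDPIC.

I would spend your single run only once that second pairing is ready. Make bromoTAG versions of your three lines, and submit lysates after two hours with vehicle or 100 nM BDPIC alongside the others. Ask for TFEB abundance too, since fading in all three Halo lines would implicate the compound. I am sure that a PhosTAC7 negative alone is too little to abandon PPP2CA.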